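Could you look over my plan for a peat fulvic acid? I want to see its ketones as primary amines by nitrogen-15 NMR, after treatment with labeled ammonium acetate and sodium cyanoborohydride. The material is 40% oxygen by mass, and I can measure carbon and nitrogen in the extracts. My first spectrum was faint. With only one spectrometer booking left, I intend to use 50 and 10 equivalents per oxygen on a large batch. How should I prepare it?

Find the best dose before committing that batch. Nitrogen incorporation into natural organic matter can peak and then decline as both reagents increase. Your proposed dose could give roughly half the labeling of one five times smaller. The loss appears in extracted nitrogen too, so using NMR will not avoid it. The cause is unknown and the evidence is narrow, so test your peat.

Use 2 mg portions, each holding 2 × 0.40/16 = 0.05 mmol of oxygen, in 1 mL of anhydrous methanol under argon. Prepare replicates at ammonium/hydride equivalents of 0/0, 2/0.4, 10/2 and 50/10. Unlabeled salt will do for this screen. Add the hydride 30 minutes after the ammonium and stir for 48 hours at room temperature.

Evaporate, redissolve at pH 2 in a fume hood because hydrogen cyanide can evolve, and perform solid-phase extraction. Select the dose giving the most extracted nitrogen above the controls, and scale it up with nitrogen-15 at the same concentrations.

For more conversion, stir for a week, accepting lower carbon recovery.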